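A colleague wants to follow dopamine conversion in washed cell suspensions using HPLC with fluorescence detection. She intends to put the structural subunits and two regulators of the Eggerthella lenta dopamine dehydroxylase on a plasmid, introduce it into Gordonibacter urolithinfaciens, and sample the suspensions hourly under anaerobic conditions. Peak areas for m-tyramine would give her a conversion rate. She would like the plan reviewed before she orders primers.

Cloning just the subunits and regulators is customary, but that insert is inactive in G. urolithinfaciens, so there would be no rate to measure on any instrument. The enzyme depends on accessory genes that this host does not functionally replace.

The essential revision is to clone all of dadhA–I together with dadR and dadS, which does give activity in this host. She should keep the helicase-domain gene and the hypothetical gene, however unrelated they look. Both fall within dadhD–H, and losing any one of those five abolishes dopamine dehydroxylation. She also cannot save work by borrowing the catechin cluster's accessory genes, because they do not support the dopamine enzyme.

The HPLC readout is suitable because it measures product. She should identify the m-tyramine peak with a standard and run suspensions of the donor strain and an empty-vector strain in parallel. A protein blot would not establish that the construct works, since the enzyme is still made when most of the required genes are individually absent.

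My recommendation is to keep the sampling schedule and redesign the primers to capture all eleven genes.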